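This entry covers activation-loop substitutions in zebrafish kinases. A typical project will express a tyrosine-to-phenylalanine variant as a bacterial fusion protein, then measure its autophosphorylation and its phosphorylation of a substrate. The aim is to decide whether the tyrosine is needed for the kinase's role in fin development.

1. Prepare both maltose-binding protein (MBP) and glutathione S-transferase (GST) fusions. The Arabidopsis mutant SnRK2.6 Y182F can appear active with MBP and almost inactive with GST in vitro, although wild type works with each. That warrants checking a fish kinase before trusting one tag.
2. Assay sequence-verified variant, wild type and kinase-dead protein at equal molarity, as a short time course on one gel. Repeat from fresh preparations, because an apparent tag effect might come from the preparation or assay run.
3. For each tag and readout, divide (variant rate − kinase-dead rate) by (wild-type rate − kinase-dead rate). Use the linear range, since a plateau can hide a slow enzyme.
4. Report the ratios with their tags. When they reproducibly differ beyond preparation variation, record the effect as construct-dependent and treat the variant as impaired. Tag cleavage is worth trying, though folding differences may remain.
5. Express the variant from its native promoter in null fish, beside a wild-type rescue at similar protein levels, to test biological function. Call the tyrosine dispensable only after the variant rescues.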